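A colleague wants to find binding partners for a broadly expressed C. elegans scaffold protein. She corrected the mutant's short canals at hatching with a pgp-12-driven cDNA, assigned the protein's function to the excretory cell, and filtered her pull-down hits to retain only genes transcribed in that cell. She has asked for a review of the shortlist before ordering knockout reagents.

Keep the discarded hits for now. The filter assumes a site of action that this rescue supports but does not establish. Both pgp-12 and glt-3 reporters show expression outside the excretory cell in embryos, when canal extension begins. If the scaffold works in one of those tissues, its real partner may have been filtered out. Nobody has measured how likely that is.

Before ordering, examine a reporter for her exact fragment across embryogenesis at comparable copy number. If other cells express it, rescue again with the 785 bp T28H11.8 promoter, checking its pattern the same way. Successful rescue would justify prioritizing excretory candidates. Failure would leave the question open, since this promoter may start after lumen initiation.

She can also drive ZIF-1 from the verified promoter to remove endogenously ZF1-tagged scaffold, confirming that neighbors retain it. Driver-only and tag-only animals must hatch with normal canals. The latter control matters because native ZIF-1 degrades tagged proteins in the early embryonic soma. If the scaffold is needed there, she should work in zif-1(gk117).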